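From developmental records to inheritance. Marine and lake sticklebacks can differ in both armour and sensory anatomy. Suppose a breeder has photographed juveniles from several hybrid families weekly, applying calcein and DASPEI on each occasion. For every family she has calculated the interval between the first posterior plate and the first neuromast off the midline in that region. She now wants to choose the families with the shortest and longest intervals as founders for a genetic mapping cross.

The ranking must be secured before any cross is made. Neuromasts reportedly label unreliably in sticklebacks that receive DASPEI again and again. A late-developing family undergoes more baths before its new neuromasts emerge, so its long interval might reflect missed organs. Breeding from it could waste a generation.

Keep the plate dates, as calcein can be repeated weekly for roughly two months. Remeasure neuromasts in untreated siblings or fresh clutches, sampling each family throughout plate formation. Immerse each animal in 0.2% calcein for 10 minutes and wash twice. A day or two later, apply 0.025% DASPEI for 15 minutes, rinse, image and retire it.

For each family, estimate the plate counts at which half the fish have a posterior plate and half have posterior neuromasts off the midline. Convert the gap to approximate days using that family's calcein records, and rank these family-level estimates.

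Support for this precaution is anecdotal, and laboratories disagree. Before trusting the original intervals, check repeatedly dyed fish against stage-matched, first-time siblings over the complete series.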